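An analytical procedure can make some of the molecules that it reports. When PCR is used to detect splicing of the plant RNA bZIP60, even unspliced template yields a little spliced-size product, probably through miscopying at hairpins. Template-free blanks look clean because they contain nothing to miscopy.

Libraries for sequencing RNA ends can also acquire false tags, which contain the sequence of the primer used to start copying. Possibly the enzyme treats the primer's free end as an RNA end. In each case, a step does more than its assigned job.

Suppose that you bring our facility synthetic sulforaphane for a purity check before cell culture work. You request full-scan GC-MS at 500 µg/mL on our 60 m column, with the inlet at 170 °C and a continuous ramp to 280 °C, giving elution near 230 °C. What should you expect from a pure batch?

Our oven also does more than its job, although through heat instead of an enzyme. Expect extensive conversion to 3-butenyl isothiocyanate inside the column, making good material look impure while solvent blanks stay clean. Because the product forms in transit, it emerges as a broad hump just before sulforaphane. Looking only at its normal early peak will miss this loss.

Ask instead for our 30 m column, held at 150 °C for 14 minutes or until sulforaphane has completely eluted. There is no need to cool the other zones, since a 225 °C inlet split 20:1 degrades less than 1% and a 290 °C transfer line does no detectable harm. Before calculating purity, check that the full m/z 113 trace is free of the hump.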